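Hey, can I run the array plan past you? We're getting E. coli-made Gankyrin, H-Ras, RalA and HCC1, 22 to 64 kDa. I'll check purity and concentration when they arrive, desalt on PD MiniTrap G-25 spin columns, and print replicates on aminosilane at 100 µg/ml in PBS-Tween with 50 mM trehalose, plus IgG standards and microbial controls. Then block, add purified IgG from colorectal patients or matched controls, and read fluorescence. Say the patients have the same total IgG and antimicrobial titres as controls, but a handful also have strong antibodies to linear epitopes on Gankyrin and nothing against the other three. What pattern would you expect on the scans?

Let's start with what reaches the slide. G-25 excludes proteins above roughly 5 kDa, so all four should pass through while small buffer components stay behind. Aminosilane then holds them by charge and other noncovalent contacts. Tween can reduce adsorption, but at the usual low concentrations we would expect enough protein to remain from a 100 µg/ml spot for strong antibodies to detect. Trehalose helps during drying, and any partial unfolding is little threat to linear epitopes. Random orientation should leave those epitopes exposed on a fair share of the molecules.

Next we ask what else could bind IgG. Proteins made in E. coli can carry bacterial contaminants, and most people have antibodies against those. To imitate our result, though, a contaminant would have to be concentrated in the Gankyrin preparation and strongly recognized by just those few patients. With purity checked and antimicrobial titres matched, we would more likely get a modest background shared by both groups, perhaps differing between preparations. It would have to be very high to hide a strong response. Matched total IgG likewise gives us no reason to expect generally brighter patient arrays.

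So we should see bright Gankyrin spots, consistent across replicates, in that handful of patients. Their H-Ras, RalA and HCC1 spots should look like those of the controls, and the remaining patients and the controls should be near background for all four proteins. The IgG standards should give the same graded series on every array, while the microbial spots should light up in both groups, varying between people without a systematic group difference. We would score each person against the control distribution for each antigen, because the Gankyrin signal will form a high tail among the patients and may barely move their median.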